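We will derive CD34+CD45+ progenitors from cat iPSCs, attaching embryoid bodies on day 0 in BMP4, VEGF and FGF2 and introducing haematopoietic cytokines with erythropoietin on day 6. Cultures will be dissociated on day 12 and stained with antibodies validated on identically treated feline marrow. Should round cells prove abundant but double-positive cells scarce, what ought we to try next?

Review: Poor antibody cross-reactivity is the obvious fear, but the marrow validation answers it. What remains is that nothing is measured between induction and a distant endpoint, leaving time for an early signal to be obscured. An overnight assay can hide the gap between two T cell receptors in this way, because the weaker response catches up.

Here the progenitors might already have passed, and you could mistake that for weak induction and extend the culture.

Look earlier first. Dog iPSCs treated this way produce double-positive cells on days 6–7 and can lose them by day 9, while round cells go on accumulating. That is unexplained and may not hold for cats. Stain floating and adherent fractions daily on days 5–9, keeping day 12 for comparison. If timing is responsible, an early peak should appear, and you should harvest then.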